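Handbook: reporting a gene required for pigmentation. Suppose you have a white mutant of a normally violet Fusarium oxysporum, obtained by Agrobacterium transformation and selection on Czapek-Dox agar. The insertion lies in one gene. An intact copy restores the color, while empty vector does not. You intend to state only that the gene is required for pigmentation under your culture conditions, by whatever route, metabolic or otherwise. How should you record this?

Selection on minimal agar after Agrobacterium co-cultivation can let nutritionally defective mutants through. That matters when someone calls a gene specific to a trait, or excludes auxotrophy on the strength of the selection. Your statement allows any route, so it holds even if the color depends on the gene through nutrition. The usual complementation evidence is enough.

1. Record the insertion site and the fragment added back, so that readers can see which gene was tested.
2. Show the parent, mutant and complemented strain together. The return of color ties the defect to this gene and excludes an unrelated mutation as its cause.
3. Include your empty-vector result, because it shows that the vector and a second transformation do not restore color by themselves.
4. Give the medium, temperature and culture age, since these define the conditions to which your claim applies.
5. Deposit the strains so that others can repeat the work, and report that the gene is required for pigmentation under those conditions.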